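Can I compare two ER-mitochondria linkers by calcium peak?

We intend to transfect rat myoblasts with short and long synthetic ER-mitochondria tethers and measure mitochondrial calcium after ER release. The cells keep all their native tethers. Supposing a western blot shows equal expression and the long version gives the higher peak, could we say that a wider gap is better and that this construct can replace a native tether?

Each peak arises from native contacts plus whatever your construct adds, and that addition depends on where the construct ends up. A blot measures total protein. For any organelle pair, equal expression does not guarantee equal bridging at the same sites, and adding to a contact is a different test from replacing it.

With peroxisome-ER tethers in HeLa cells, a linker change can alter targeting and organelle position, though the evidence is qualitative. Such a tether can also enhance uptake yet give no detectable rescue. Treat both as risks for your mitochondria.

Image each variant against mitochondrial and ER markers 24 hours after co-transfection with the sensor, using cells of similar total tether brightness. If targeting or position differs, try matching cells on mitochondrial tether signal and position, and redesign if they barely overlap.

For replacement, compare both variants and a non-bridging control with the relevant native tether intact and depleted. Test the tether-by-depletion interaction across independent transfections.

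Credit the gap only if electron microscopy shows different widths while targeting, position and contact extent match. Until then, report a construct effect.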